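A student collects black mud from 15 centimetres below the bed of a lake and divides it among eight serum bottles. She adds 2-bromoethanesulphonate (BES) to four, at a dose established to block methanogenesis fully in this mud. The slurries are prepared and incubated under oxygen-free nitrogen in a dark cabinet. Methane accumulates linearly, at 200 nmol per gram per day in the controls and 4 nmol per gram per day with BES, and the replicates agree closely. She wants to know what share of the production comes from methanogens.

**Question 1. When can BES distort a comparison by adding methane production, and does that concern apply here?**

In oxygenated, illuminated water, BES can stimulate production, possibly by photosynthetic bacteria. That gain could conceal inhibition, so attribution there needs independent evidence such as mcrA transcripts. Her bottles hold anoxic mud in darkness, which is the conventional setting for BES, so she can use the ordinary subtraction.

**Question 2. What are the methanogenic rate and share?**

The dose gives full inhibition, so methanogenesis equals the control rate minus the BES rate. That is 200 − 4 = 196 nmol per gram per day. The share is 196/200, or 98%. The standard error of the difference is the square root of the sum of the squared standard errors of the two mean rates.

**Question 3. What should she conclude?**

She should conclude that methanogens account for essentially all methane production in these slurries. She can report the rate with its uncertainty, the BES dose and the incubation conditions, without adding further treatments.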